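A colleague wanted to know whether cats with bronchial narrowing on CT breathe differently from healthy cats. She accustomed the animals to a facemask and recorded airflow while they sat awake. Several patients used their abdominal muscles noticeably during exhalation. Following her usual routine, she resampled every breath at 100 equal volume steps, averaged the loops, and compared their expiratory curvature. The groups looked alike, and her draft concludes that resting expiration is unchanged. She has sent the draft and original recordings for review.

The conclusion is premature, because resampling by volume discards most of the detail from periods of low flow. If the last twentieth of a breath took half of expiration, it would still receive only five of her 100 points. Dogs with severe bronchial collapse can show a quick initial emptying and a drawn-out tail without any scooping of the loop. Whether these cats do likewise is an open question that curvature cannot settle.

I recommend returning to the original time series.

1. Correct any baseline drift, which would accumulate during slow exhalation. Retain five to ten regular breaths per cat. Mark the end of expiration where sustained inspiration begins, ignoring brief noisy zero crossings.
2. On a flow-time plot, find where flow drops below 25% of peak expiratory flow after the peak. Divide the expiratory time remaining at that point by the whole expiratory time, Te. A long tail makes this fraction large.
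3. On a volume-time plot, display the air yet to be exhaled, V(t), and look for a steep fall that levels off. Integrate across expiration to obtain 100 × ∫V(t)dt / (tidal volume × Te). Uniform flow yields 50%, while early emptying yields less.
4. Add the ratio of peak expiratory to peak inspiratory flow, which an early push would tend to raise.
5. Compare per-cat medians between groups, inspecting the traces wherever the indices disagree.

Any tail must recur across breaths and be distinguished from a resting pause or a poor mask seal. The loops can remain as a secondary figure.

The canine flags, a fraction above 0.14 or an area of 31% or less, are tentative even in dogs and should not classify cats. She needs her own reference values, checked against airway findings read blind to the breathing data. Even if no tail emerges, that would not establish that the bronchi stay open.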